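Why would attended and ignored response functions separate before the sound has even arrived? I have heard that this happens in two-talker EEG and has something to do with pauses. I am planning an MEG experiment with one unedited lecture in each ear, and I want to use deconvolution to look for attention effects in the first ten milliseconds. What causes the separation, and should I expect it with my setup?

Pauses as brief as half a second evoke strong cortical responses, and those responses depend on attention. Deconvolution smears them into a slow shift on both sides of zero lag. The separation therefore needs no anticipation by the brainstem, and its continuation into early positive lags can look like a subcortical effect.

This is known from EEG in normal-hearing adults given two resynthesized audiobooks in both ears. MEG also picks up cortex, so you have reason to check your own arrangement.

Average your unmasked data around pauses of several durations to select a threshold. Zero the recording whenever either lecture has a pause exceeding it, keep the timing, and compute both functions from the same masked data. Inspect long negative lags, since masking the silence alone may not suffice with unedited pauses. If separation persists, the first thing to try is also covering the response to resumed speech.

Stories can give unequal responses even in passive listening, so present each excerpt both attended and ignored, counterbalancing order. Interpret early differences only for identical excerpts with agreeing baselines.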